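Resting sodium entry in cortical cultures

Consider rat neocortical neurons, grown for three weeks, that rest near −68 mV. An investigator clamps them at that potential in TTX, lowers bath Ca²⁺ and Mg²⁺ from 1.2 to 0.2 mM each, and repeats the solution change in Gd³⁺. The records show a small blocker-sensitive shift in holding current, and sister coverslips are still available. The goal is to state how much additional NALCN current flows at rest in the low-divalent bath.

The telling detail is that every measurement was made near rest. There, low divalents can also recruit a voltage-dependent outward current that Gd³⁺ blocks. It survives the subtraction and cancels inward NALCN current, leaving perhaps as little as a third. Recording more cells cannot remove this bias, so measure where the outward current appears minimal.

1. Include 1 µM TTX throughout, because low divalents move sodium channel window current toward rest.
2. From −70 mV, deliver 50 ms steps to voltages from −100 to −50 mV, 10 mV apart. Leave leak subtraction off and average the final 5 ms.
3. Record in both divalent solutions, then in both with 10 µM Gd³⁺.
4. For each cell, compute D(V) = [I(low) − I(normal)] − [I(low, Gd) − I(normal, Gd)].
5. Look for reversal far below 0 mV or transient outward current at −60 to −50 mV. Either signals contamination. If D(V) is linear and extrapolates to zero near 0 mV, the direct reading suffices.
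6. Otherwise, taking E = 0 mV, confirm that D(V)/(V − E) levels off at the most negative steps. If it does not, try lower voltages and consider the estimate unresolved.
7. Calculate ΔI_NALCN(V) = D(−100) × (V − E)/(−100 − E), here 0.68 × D(−100). Never fit through contaminated points. Report this value beside the measured net current.

The result is rough and is not an upper bound. Scaling assumes ohmic behavior, yet NALCN in cell lines can lose conductance with hyperpolarization, which could leave the estimate nearly threefold too low. A more negative anchor could worsen this. Inward current that decays during steps is a warning, although flat traces do not prove constant conductance. Other Gd³⁺-sensitive currents could instead inflate the estimate, so firm attribution needs knockdown or knockout.

The outward current remains unidentified, and evidence for it is limited. Test whether a Cs⁺ internal removes it before relying on one.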